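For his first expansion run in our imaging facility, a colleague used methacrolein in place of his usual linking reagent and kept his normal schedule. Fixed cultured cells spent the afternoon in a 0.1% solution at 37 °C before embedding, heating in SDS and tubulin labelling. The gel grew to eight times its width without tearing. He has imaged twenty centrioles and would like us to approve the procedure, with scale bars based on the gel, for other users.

The schedule needs one major change before approval. Methacrolein anchoring works best at about 7–10 minutes, and an afternoon probably overfixes compact structures. Centrioles treated for hours expand nearer fivefold than eightfold, so his scale bars would show them at roughly three-fifths of their true width. An intact, fully swollen gel cannot reveal this.

The revised procedure should specify 0.1% (v/v) methacrolein for 7–10 minutes at 37 °C, immediate removal, and two or three PBS washes of 5 minutes each. It should warn that overrunning to 20 minutes already sacrifices about a seventh of the diameter. Anchoring must remain its own step, since combining it with gelation can make tubulin staining patchy.

To qualify the revision, he should measure twenty centrioles viewed down their axes, always at the same level, and divide the average by a native tubulin diameter obtained independently. That quotient should match the gel's swelling. If it does not, he should try 3, 7, 10 and 20 minutes before altering denaturation. Support for the timing is narrow, so users with other targets or fixatives should repeat this calibration.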